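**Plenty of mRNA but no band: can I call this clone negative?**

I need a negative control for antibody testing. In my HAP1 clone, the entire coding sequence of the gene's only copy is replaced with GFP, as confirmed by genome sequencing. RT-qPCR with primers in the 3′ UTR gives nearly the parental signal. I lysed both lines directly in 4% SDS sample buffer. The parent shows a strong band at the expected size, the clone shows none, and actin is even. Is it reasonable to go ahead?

**Best answer**

A hasty verdict of "abundant mRNA, so the protein must be hiding" would misread your qPCR and cost you a good control.

That worry belongs to cells whose transcript can encode the target. In those cells, even 4% SDS may recover too little of a scarce protein to give a band. It is then worth comparing lysis with and without 300 mM NaCl before investigating translation or degradation.

Your clone, however, has no coding sequence for the target. The locus is still transcribed, and your primers detect the retained 3′ UTR, which is now attached to a GFP message. A strong qPCR signal and a blank western lane are exactly what that edit should give. There is no target protein for a different buffer to release.

Keep your usual lysis method and use the clone. For each antibody, run equal amounts of parent and clone side by side with a loading control. A band of the expected size that appears only in the parent supports specificity, while bands remaining in the clone are cross-reactions.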